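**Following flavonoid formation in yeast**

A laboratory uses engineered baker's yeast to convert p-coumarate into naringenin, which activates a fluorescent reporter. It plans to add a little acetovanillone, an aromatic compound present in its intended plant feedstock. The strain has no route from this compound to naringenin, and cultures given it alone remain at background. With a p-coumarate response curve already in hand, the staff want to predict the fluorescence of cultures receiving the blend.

Fluorescence in such an assay is the outcome of transport, enzyme activity and protein synthesis. An additive can affect these without supplying any atoms to the ligand. Testing it alone may reveal nothing, because without precursor there is no response to amplify.

Choose a p-coumarate dose below saturation that permits normal growth. Prepare biological replicates with no addition, precursor (A), additive (B) and both. Measure mean fluorescence per cell and calculate

E = (F_AB − F_B)/(F_A − F_none).

This ratio compares the precursor's effect with and without the additive. Values consistently above 1 indicate enhancement, and values below 1 indicate suppression. In either case, calibrate in the blend and titrate the additive downward, since small doses can remain active.

If an enzyme links the two pathways, delete it, repeat all four conditions and recalibrate. In *Corynebacterium glutamicum* ΔcatB, for example, quinate boosts the benzoate-driven muconate signal without becoming muconate, and removing QsuB abolishes the boost. That behavior does not establish what yeast will do. Measure E directly, and verify any apparent gain in naringenin by LC-MS.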